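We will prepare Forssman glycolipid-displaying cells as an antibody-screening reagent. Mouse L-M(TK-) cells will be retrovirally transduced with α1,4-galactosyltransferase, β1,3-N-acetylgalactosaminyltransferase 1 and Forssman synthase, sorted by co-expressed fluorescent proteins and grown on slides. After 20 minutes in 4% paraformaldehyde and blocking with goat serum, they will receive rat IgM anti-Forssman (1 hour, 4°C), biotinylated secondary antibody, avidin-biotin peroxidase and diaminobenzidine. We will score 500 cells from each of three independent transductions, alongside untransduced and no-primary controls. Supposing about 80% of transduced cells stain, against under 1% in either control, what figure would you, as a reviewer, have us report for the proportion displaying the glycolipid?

My first thought is that an antibody recognizes a sugar terminus whatever carries it, so I should ask whether glycoproteins could be producing the stain. The three enzymes build a sequence from lactosylceramide through Gb3 and globoside to Forssman glycolipid. The last enzyme needs a terminal β1,3-linked GalNAc of the globoside type, which the first two supply efficiently on lipid and which is uncommon on proteins. Existing cross-reactive glycoproteins would also stain the untransduced cells, and those are below 1%.

To size this up, I would roughly allow a cell ten million to a hundred million glycosphingolipid molecules. Converting just 1% gives a hundred thousand to a million antigens, whereas amplified peroxidase staining probably needs only thousands to tens of thousands. Precursor is therefore unlikely to run short. Some protein-borne epitope could accompany this, but it would change the percentage only if many cells made enough to stain while making almost no glycolipid. Since the same enzymes would be responsible and prefer the lipid route, I find that implausible.

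Next I wonder whether the lipid survives processing, because paraformaldehyde does not fix it directly. However, the steps described are aqueous, with no alcohol or detergent before staining. A lipid with two long chains leaves a membrane very slowly compared with these few hours of incubation, so loss or transfer to negative neighbours should be slight. Any redistribution by the IgM would change the pattern within a cell without changing its score, and the diaminobenzidine deposit stays in place afterwards.

I would have you report about 80% of the sorted, transduced cells as displaying Forssman glycolipid, as determined by anti-Forssman immunostaining. Give the mean and spread of the three transductions, with the control values of under 1% alongside. Subtracting that background would move the figure by less than one percentage point, and I see no reason to discount it for glycoprotein staining.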